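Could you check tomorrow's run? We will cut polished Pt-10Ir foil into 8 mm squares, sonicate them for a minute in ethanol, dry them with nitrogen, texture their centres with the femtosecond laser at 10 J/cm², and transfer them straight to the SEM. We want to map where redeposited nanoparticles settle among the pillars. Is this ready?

Whenever cleaning and fine structure appear in one plan, I ask whether the cleaning could carry off what you hope to see. Detergent can do that to Toxoplasma cysts, washing a protein from their rim so that it seems naturally absent.

With your alloy and fluence, sonicating a finished texture for a minute can remove 5–10 µm pieces and reduce charge storage, with no obvious damage afterward. That is why CO₂ snow is preferred for textured electrodes.

But the structure has to exist when the cleaning happens. Your squares enter the bath as plain foil, and both pillars and nanoparticles are made later. Ultrasound cannot have touched either, so run the plan as written.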